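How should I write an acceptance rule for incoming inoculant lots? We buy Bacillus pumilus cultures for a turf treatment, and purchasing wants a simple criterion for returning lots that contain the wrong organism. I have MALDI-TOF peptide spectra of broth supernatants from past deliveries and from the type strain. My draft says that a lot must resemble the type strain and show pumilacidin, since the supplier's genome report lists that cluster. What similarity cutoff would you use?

Confirm species by protein fingerprinting, and base any peptide requirement on measurements of the supplier's exact strain, with a known pumilacidin producer in every run. No cutoff will rescue your draft. The type strain can lack pumilacidin despite having its genes, so your two requirements may conflict, and the supplier's genome report does not establish production either.

You also need another fraction. Pumilacidins remain largely on cells. Supernatants commonly show bacillibactin (m/z 883.4, with adducts at 905.4 and 921.4), which many species make. You could therefore return good lots or see a convincing resemblance in wrong ones.

Grow an authenticated supplier stock on LB, tryptic soy and glucose–glutamate medium, sampling over roughly 8–72 hours. Measure supernatants and surface extracts made with 50% acetonitrile containing 0.1% trifluoroacetic acid. Look for peaks 14 Da apart around 1050–1150, and verify them with blanks, adducts and fragmentation.

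Require pumilacidin only if that stock makes it reproducibly under your test conditions. If it never appears while the control and fingerprint pass, document it as undetected under those conditions and drop that requirement.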